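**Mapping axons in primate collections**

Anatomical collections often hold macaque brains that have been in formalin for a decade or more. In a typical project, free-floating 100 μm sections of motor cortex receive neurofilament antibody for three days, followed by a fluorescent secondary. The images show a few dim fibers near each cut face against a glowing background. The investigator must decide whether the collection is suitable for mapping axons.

One incubation cannot settle this, because antibody may run short or diffuse slowly, leaving intact epitopes unlabeled. First expose new sections in buffered saline to ultraviolet light for 18–24 hours to lower autofluorescence. After permeabilizing and blocking, give three consecutive 72-hour incubations at 4 °C, **preparing fresh primary each time** at an ordinary 1:200–1:250. Wash, then give two 2-hour rounds of fresh secondary. At 50 μm, start with two primary rounds and one secondary. No retrieval or clearing is involved. The support comes from human brain, so confirm even labeling through macaque sections with confocal stacks.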